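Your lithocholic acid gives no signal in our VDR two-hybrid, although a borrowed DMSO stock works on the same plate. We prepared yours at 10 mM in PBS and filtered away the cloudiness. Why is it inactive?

You almost certainly filtered out the lithocholic acid. Its solubility in neutral aqueous buffer is far below 10 mM, so the cloudiness was undissolved compound, and the little left in the filtrate was then diluted further in your medium. The response to the borrowed stock shows that your cells and constructs are working.

Discard the PBS preparation and dissolve fresh powder in anhydrous DMSO. A 10 mM stock is 3.77 mg/mL, but 30 mM (11.3 mg/mL) is more convenient because lithocholic acid is a weak VDR agonist, usually needing around 10 to 30 µM. Vortex until completely clear, warming to 37 °C or sonicating briefly if needed. There is no need to filter it. Store small, tightly capped aliquots at −20 °C.

Make serial dilutions in DMSO, then add each to warm medium with immediate mixing, avoiding an intermediate dilution in PBS. A 1:1,000 dilution of the 30 mM stock gives 30 µM in 0.1% DMSO. Check the highest dose under the microscope for crystals, and watch for toxicity if you approach 100 µM. Keep serum constant, since albumin binds lithocholic acid and lowers its free concentration.

To confirm the fix, run the new and borrowed stocks side by side at 1, 3, 10 and 30 µM, with matched DMSO and, if available, 10 to 100 nM calcitriol. Similar curves settle the matter.

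If the new stock is clear but still inactive, check the weighing and dilution calculations, and confirm the borrowed tube's concentration and identity, since derivatives such as lithocholic acid acetate are more potent. If those match, send the lot number and comparison data with a request for replacement, or have both stocks compared by LC-MS.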